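Lipid-protein nanodisks are meant to carry a signaling protein to cultured mouse blood stem cells. Yet empty disks can increase cell numbers too, for unknown reasons. Comparing loaded disks with buffer therefore awards the cargo some growth that its packaging supplied.

Similarly, acid and base fed into opposite sides of a shallow well can switch a surfactant on and off, and the resulting vortices look like its work. They also form when no surfactant can be made, possibly through buoyancy. In both cases, the means of delivery produces the effect expected of the thing delivered.

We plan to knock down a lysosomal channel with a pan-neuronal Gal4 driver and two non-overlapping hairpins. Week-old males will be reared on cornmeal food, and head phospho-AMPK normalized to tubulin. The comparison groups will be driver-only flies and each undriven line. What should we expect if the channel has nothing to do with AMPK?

These controls leave out the entire intervention, so whatever it does in general will be added to whatever it does specifically. The targeting sequence is the cargo or surfactant, while hairpin expression is the disk or the feeds. An irrelevant channel could thus appear to restrain AMPK, with both hairpins in agreement.

The analogy cannot supply a number, but it is known that neuronal hairpins can raise head phospho-AMPK about two- to threefold without any fly target. Expect such a rise, whose mechanism remains unproven. Because a hairpin cannot be emptied like a disk, drive one against luciferase, matching vector, insertion site and background. Run it on the same gels and divide each knockdown signal by it. A 2.4-fold rise against a 2.0-fold control leaves only 1.2-fold to test.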